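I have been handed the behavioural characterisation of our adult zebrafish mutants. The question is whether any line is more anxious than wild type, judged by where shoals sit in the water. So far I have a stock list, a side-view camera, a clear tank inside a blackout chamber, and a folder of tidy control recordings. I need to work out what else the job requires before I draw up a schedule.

What would these fish be anxious about? If it is being out in the open, the chamber removes the trigger, and even an extreme bottom-dweller could pass as normal.

I could try wild types in and out of the chamber first, but that would settle nothing. They can be indifferent to a change that transforms a mutant. Nor should I abandon the chamber, because some lines differ only when enclosed, by gathering near the surface.

So every line gets both the chamber and a bare table in the middle of the room. I'll keep one tank and fill level, match the light, and counterbalance the order. Each run needs ten fish, five minutes to adjust and ten on camera.

For each third of the water column, I'll take shoal averages, estimate the mutant-minus-control gap in each place, and test the open gap minus the chamber gap. A negative needs intervals excluding a meaningful gap in both places. Hits need another allele and an endurance test.

How common this masking is remains unknown, so I'll also watch whether covering home tanks changes depth.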